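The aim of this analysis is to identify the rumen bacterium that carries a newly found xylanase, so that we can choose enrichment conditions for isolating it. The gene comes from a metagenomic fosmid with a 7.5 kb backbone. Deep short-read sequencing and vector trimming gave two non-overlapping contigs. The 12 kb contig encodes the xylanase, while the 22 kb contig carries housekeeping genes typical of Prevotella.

Host assignment will depend on demonstrating that both contigs come from one DNA fragment. The clone could instead contain two independent inserts alternating with two backbones, an arrangement hidden by short-read assembly and trimming. The housekeeping genes might then direct us toward the wrong organism. Size cannot decide this, since both 41.5 and 49 kb fall within lambda's packaging range of about 38 to 52 kb.

We will prepare DNA from a restreaked colony and assemble the entire circle from long reads, leaving vector in place. Every backbone must be spanned by reads anchored in unique sequence at both ends. An enzyme with one site per backbone and none elsewhere will provide confirmation: the fragment count should equal the backbone count, and the sizes should sum to the assembly length.

If the contigs connect directly, the housekeeping genes can guide enrichment. If vector separates them, we will classify the xylanase contig alone, even if that leaves its host uncertain. We will not attribute the enzyme to Prevotella while the structure remains unresolved.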